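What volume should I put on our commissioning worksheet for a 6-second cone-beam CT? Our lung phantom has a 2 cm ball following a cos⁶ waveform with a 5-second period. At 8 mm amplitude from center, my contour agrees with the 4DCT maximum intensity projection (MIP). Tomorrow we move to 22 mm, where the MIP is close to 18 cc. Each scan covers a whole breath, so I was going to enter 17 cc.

Expect about 5 cc. Your waveform dwells at exhale, and inhale positions appear in too few projection angles to contour, even within a complete breath. The loss is abrupt. A 2 cm ball matches the MIP up to 10 mm amplitude, but from 15 mm it stays near 1.2 × πd³/6, where d is diameter. That is 40% of the MIP or less, so your 8 mm agreement will not carry over. Contour at −600 HU, remove artifacts in a fixed lung window, and compare with a 60-second scan. Never accept the small contour as the motion envelope.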